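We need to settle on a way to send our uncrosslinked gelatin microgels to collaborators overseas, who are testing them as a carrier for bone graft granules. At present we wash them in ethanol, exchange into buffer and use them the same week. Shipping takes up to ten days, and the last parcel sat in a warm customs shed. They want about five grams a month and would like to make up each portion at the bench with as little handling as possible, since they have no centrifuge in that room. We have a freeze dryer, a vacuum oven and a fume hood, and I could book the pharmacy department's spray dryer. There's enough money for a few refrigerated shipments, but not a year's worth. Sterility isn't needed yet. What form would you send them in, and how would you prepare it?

I'd send a freeze-dried powder at ambient temperature, weighed into single-use syringes. Dry gelatin tolerates a warm customs shed, whereas uncrosslinked microgels in buffer can fuse or melt at around 30 °C.

Wash out the oil thoroughly, adding two acetone washes if the last ethanol wash leaves grease when evaporated on glass. Exchange into water at 4 °C, since buffer leaves salts and residual ethanol can cause melting in the dryer. Freeze a layer under 1 cm deep at −80 °C, then dry at about 0.1 mbar for roughly 48 hours, to constant weight. Avoid heating under vacuum, which can crosslink gelatin. Sieve gently, load into capped Luer lock syringes, and heat-seal in foil pouches with desiccant. Include connectors and a peak temperature indicator.

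At the bench, they connect a second syringe of cool buffer, mix for about 20 passes, rest it for 15 to 30 minutes and mix until smooth. They then fold in the granules with a spatula, as these can jam the connector. No centrifuge is needed. Set the buffer volume by drying a weighed sample of your current preparation and matching its solids content. For 10% solids, that means 250 mg plus 2.25 mL.

Before shipping, hold one pouch at 50 °C for ten days, then compare wetting, swollen bead size and granule retention with fresh material. If it passes, send a small trial lot, followed by 15 g each quarter.

If freezing damages or fuses the beads, exchange into absolute ethanol or acetone and air-dry a thin layer in the hood to constant weight, allowing 24 hours at 25 °C and about 25% relative humidity. This is quicker and worth trying alongside. Don't finish in the vacuum oven, since high vacuum can slow the wetting of solvent-washed beads even without heat. Freeze-drying may not do the same, so check both powders with a water drop, and give any slow one an hour in buffer before mixing. I'd skip the spray dryer, which risks melting wet beads. Save the refrigerated budget for one wet reference batch, sent with a courier who maintains cooling through customs, so they can compare the two themselves.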